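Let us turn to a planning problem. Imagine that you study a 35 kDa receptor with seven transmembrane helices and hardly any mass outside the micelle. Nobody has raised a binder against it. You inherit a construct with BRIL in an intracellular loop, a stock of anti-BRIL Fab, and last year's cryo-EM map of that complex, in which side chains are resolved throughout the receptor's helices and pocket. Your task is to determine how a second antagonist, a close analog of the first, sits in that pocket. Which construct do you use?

You use the one you inherited. Let me explain why, because there are times when you should be suspicious of BRIL.

A fiducial helps only as far as it holds still relative to the target. The junctions of a fusion can bend, even when a prediction draws them as continuous helices. The software then aligns on the Fab, and the membrane protein smears out. When you face that risk, it is worth seeking a relative whose nanobody binds one short loop, moving that loop and its supporting residues into your protein, and adding NabFab for mass.

Now look at what you were given. The existing map resolves side chains in the receptor itself, including the pocket. That could not happen if the receptor were swinging widely against the fiducial. This fusion is rigid enough, and rebuilding it would spend months on a problem you do not have.

So proceed in the usual way. First, express and purify the same construct, keeping the detergent and buffer that worked before. Second, confirm that it binds the new antagonist, and keep that compound present at a saturating concentration. Third, add the Fab, along with any other components of the earlier complex, and check for coelution by size exclusion. Fourth, freeze grids under the established conditions and collect a pilot dataset. Fifth, look at the receptor's helices in that pilot, as you would for any new sample. Sixth, collect the full dataset, refine the whole complex, and refine locally around the receptor if that improves the pocket.

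Finally, fit the earlier model, adjust it to the new density, and build the antagonist only as far as the density supports it. Compare the two maps around the atoms that differ between the compounds. As with any fusion, leave the engineered loop out of your biological conclusions.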